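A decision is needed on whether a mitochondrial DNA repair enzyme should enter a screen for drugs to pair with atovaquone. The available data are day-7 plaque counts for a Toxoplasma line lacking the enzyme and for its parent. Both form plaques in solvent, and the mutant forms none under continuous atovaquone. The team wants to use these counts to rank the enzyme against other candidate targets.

Repeat the assay with treated plates held to about day 12 before ranking the target. Repair mutants can survive atovaquone while growing too slowly to form plaques by day 7, so the ranking could be backwards. Add drug after 4–5 hours of invasion and leave it on, since washout measures recovery instead. Check spare plates for healthy vacuoles and let them guide the endpoint, which rests on limited evidence. Fix solvent plates on days 5–7 and all treated plates together. Compare 100 × treated plaques / solvent plaques between strains. Higher mutant survival argues against the pairing.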